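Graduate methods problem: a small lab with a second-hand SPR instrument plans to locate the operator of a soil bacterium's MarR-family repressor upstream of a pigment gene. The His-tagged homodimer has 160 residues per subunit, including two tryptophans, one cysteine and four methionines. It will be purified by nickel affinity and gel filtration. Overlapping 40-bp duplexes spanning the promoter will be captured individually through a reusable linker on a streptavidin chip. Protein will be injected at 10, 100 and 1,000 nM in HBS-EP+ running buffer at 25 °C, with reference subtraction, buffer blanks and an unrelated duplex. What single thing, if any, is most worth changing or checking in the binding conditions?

I need the repressor to be in its DNA-binding form when it reaches the chip. HBS-EP+ supplies HEPES, 150 mM salt, EDTA and surfactant, which suits many stable proteins, especially extracellular ones. This protein normally works in a reducing cytoplasm, however, and the buffer contains no reductant.

The ordinary worries look covered. Forty base pairs comfortably hold a typical MarR operator, provided the overlaps are long enough to keep it intact. The hundredfold concentration range and unrelated duplex should separate specific binding from general stickiness. Mass transport and modest instrument drift matter little when I only want a location. EDTA could strip a required metal, and a few family members do use zinc, but nothing here points to that.

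The composition deserves more thought. The tryptophans are useful for measuring concentration, and methionines oxidize fairly slowly under these conditions. The single cysteine gives me two thiols per dimer, though. Several MarR-family repressors sense oxidants through just such a residue, and its oxidation, sometimes to a disulfide between subunits, releases them from DNA. Purification in air, with traces of nickel from the column, gives that chemistry an opportunity. I can't tell from a residue count whether this cysteine is a sensor, so that part is a guess.

Would my controls reveal it? Gel filtration would show a dimer whether or not its subunits were disulfide-linked. Blanks and the unrelated duplex expose false binding, but an inactive protein would simply give weak or flat responses across the promoter, and I might conclude that the operator lies elsewhere. A reductant is cheap, and neither streptavidin nor the duplexes depend on disulfides.

Oxidation is thus a plausible enough route to a false negative to justify one change. I would keep the protein reduced, with about 1 mM fresh DTT from gel filtration onward, matched between samples and running buffer.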